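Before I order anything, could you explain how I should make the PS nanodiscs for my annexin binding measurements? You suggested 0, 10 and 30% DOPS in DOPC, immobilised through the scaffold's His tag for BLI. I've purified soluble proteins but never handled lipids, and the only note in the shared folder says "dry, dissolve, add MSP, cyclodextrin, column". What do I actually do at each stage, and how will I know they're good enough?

You'll dissolve the lipids in detergent, add scaffold, then remove the detergent so that discs assemble themselves. I'd order DOPC and DOPS in chloroform, sodium cholate, methyl-β-cyclodextrin and MSP1D1 with its His tag intact. Use 20 mM HEPES pH 7.4, 150 mM NaCl, without calcium, which aggregates PS. Start with DOPC alone, trying 33, 50, 60 and 70 lipids per MSP at small scale.

For a 60:1 prep, mix 3 µmol total lipid (about 2.4 mg) in a glass tube, using a glass syringe in the fume hood. Dry it to a thin film under nitrogen, then under vacuum for at least two hours. Add 80 µL of 100 mM cholate in buffer and vortex, warm gently or bath sonicate until completely clear. Add 50 nmol MSP (about 1.2 mg), make up to 400 µL and leave for 30 minutes on ice.

Warm to 30 °C for five minutes, add 60 µL of 200 mM cyclodextrin (1.5 per cholate), mix immediately and keep at 30 °C for 15 minutes. Although these lipids stay fluid on ice, cold assembly with cyclodextrin can give fewer, less uniform discs, probably because lipid exchange lags behind detergent capture. That temperature and time suit the detergent C12E8, so check them for cholate by comparing 20 and 30 °C for 15 and 60 minutes in your small trials.

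Then chill, spin for ten minutes at top speed, and run on a Superdex 200 Increase 10/300. If assembly is poor, substitute about 0.3 g washed, damp Bio-Beads SM-2 overnight at 4 °C, which is slower but better established.

Good discs give one symmetrical peak around 12 to 13 mL, similar for all three compositions, and measure about 10 nm by DLS. An early shoulder usually means too much lipid, and a late scaffold peak too little. Keep the central fractions, quantify by A280 with two MSPs per disc, and use within a week or two at 4 °C.

For BLI, load all three equally and start with 1 to 2 mM calcium. Binding should rise with PS, be minimal on DOPC and disappear without calcium. Remove any His tag from the annexin, and choose anti-His sensors if you want to strip it with EGTA, since chelators can pull nickel off NTA.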